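A plate count is supposed to tell you how many bacteria can still grow. When strains are stressed by overproducing fatty acids, however, some take days to finish forming colonies, probably because injured cells restart at varying times. Counting every plate the next morning looks fair, but understates survival in the slow strains. Equal waiting does not guarantee that subjects have reached an equal stage.

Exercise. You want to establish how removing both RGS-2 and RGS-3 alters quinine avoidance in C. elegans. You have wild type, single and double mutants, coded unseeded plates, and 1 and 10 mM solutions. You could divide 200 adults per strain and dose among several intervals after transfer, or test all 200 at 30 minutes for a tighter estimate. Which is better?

Solution. The second option judges strains that may differ in speed at one shared moment, so whichever is behind will appear less able. The 30-minute test is the next-morning count, and the double mutant is the slow strain. Extra animals, like extra plates, only make the misleading number more precise.

Colony counts can only rise, but these worms are known to reverse their phenotype. Single mutants begin as poor avoiders and are hypersensitive to 1 mM by 30 minutes off food. The double reaches that state at about 45 minutes, and avoids 10 mM normally at about 60. At 30, you would wrongly report that losing both proteins simply blunts avoidance.

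Choose the first option. Put 50 animals each at 10, 30, 45 and 60 minutes, and add buffer controls. Divide wild type in the same way, since food deprivation weakens its response as well. Graph each mutant's difference from time-matched wild type, and keep sampling past 60 minutes if any curve is still heading upward.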